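Someone moving a dengue diagnostic model to a new hospital would naturally assume that cases and non-cases there have the same blood profiles as before. Methods that infer local prevalence on that basis can read well too high, probably because other differences between hospitals have nowhere to go except into prevalence.

My other reading was on voltage dyes. Calibrate one using borrowed, overstated sodium and chloride permeabilities, and the calculated voltage steps are too small. The dye's fitted sensitivity rises to compensate, with no visible misfit. The common thread seems to be that an unchecked input gets its error expressed in the output.

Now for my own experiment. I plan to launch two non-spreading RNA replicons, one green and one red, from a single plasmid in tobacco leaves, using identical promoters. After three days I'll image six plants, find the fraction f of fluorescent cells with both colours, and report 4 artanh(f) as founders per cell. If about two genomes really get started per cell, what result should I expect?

My unchecked input is hidden in the formula, which gives both colours the same chance of founding. That stands where the blood profiles and permeabilities stood, with founder number as the output. Unlike those estimates, mine would read low, since unequal shares always reduce mixed cells in this model. Two founders evenly shared give 46% doubles. With an 80:20 split they give 30%, and I would announce 1.2 and a narrower bottleneck than exists.

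Will the split be uneven? With linked plant DNA replicons, one colour can make up only 13–32% of founders despite shared delivery. The reason is unknown, so I can neither transfer that range to RNA nor trust matching promoters to prevent it.

Happily, I need no outside reference, because the same images contain the share. I'll count green-only (G), red-only (R) and double (B) cells per plant. Clearly unequal G and R would confirm the suspicion. Either way, I'll report ln(1 + B/R) green founders, ln(1 + B/G) red founders, and their total.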